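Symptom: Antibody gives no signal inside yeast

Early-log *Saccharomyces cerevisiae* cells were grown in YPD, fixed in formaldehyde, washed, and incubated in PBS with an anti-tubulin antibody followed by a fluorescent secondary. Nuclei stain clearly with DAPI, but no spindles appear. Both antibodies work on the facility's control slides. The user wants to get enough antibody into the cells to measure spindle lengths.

Digest the wall. That step is dispensable when Xfect carries protein into living yeast, where intact cells load about as well as spheroplasts. These cells are fixed, however, and the antibodies must diffuse in unaided, so conventional immunofluorescence preparation applies.

Treat the cells with Zymolyase in phosphate buffer containing 1.2 M sorbitol, stopping when most look dark gray under phase contrast. Wash gently, attach them to polylysine slides, and permeabilize with cold methanol and acetone. Block and repeat the staining, including a sample without primary antibody.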